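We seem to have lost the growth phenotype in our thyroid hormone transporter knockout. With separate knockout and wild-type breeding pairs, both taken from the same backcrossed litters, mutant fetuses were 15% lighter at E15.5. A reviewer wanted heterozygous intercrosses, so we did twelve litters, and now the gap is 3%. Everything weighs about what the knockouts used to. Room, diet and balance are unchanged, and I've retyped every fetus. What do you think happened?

My best bet is an effect on the whole litter, which littermate comparisons cancel out. Your original design confounded fetal and maternal genotype, and now the wild types have become lighter, suggesting that heterozygous mothers or mutant neighbors restrict their growth, possibly through altered hormone exposure.

- Check litter sizes, parity and plug timing first, since larger litters or slightly younger fetuses could also lower every weight. Limb staging from photographs will help expose an age difference.
- Run matched wild-type pairs alongside new intercrosses, keeping the two wild-type groups separate. Their difference estimates the shared effect. Use short mating windows, weigh placentas and save maternal serum for T4, T3 and TSH.
- If they differ, test the mother with reciprocal crosses, het female by wild-type male and the reverse. Lighter wild-type fetuses only in het dams would implicate her.
- If that is ambiguous, transfer wild-type embryos into dams of each genotype.

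Analyze by litter, and report both designs and both wild-type baselines to the reviewer.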